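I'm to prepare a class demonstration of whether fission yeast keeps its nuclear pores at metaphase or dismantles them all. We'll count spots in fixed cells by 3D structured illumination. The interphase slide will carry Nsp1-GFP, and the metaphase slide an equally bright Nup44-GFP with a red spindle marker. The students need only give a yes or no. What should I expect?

Motion blur would be the usual worry in dividing cells, but these are fixed.

I do notice that the label changes between samples, which can shift a count without any biological change. Tagged nucleoporins give reproducibly different counts in this yeast, for no known reason, even at equal brightness. A modest gap between my slides could come from that alone.

Could it change the answer? We are distinguishing a rim full of pores from none, and an offset between two working markers can't turn one into the other. Fission yeast has a closed mitosis, so I expect plenty of spots around both kinds of nucleus. I'll use the strains as supplied and have the students score whether pores remain.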